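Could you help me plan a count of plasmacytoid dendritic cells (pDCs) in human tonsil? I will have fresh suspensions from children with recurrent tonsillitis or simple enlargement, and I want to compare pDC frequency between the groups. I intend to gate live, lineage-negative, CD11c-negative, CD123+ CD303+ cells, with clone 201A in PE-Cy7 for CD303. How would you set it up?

Start by testing whether your CD303 signal survives thorough blocking. In 16-day cultures of cord blood progenitors, your gate overcounts because CD123-intermediate cells bind this antibody largely nonspecifically. Tonsil may or may not behave that way, and a fluorescence-minus-one control cannot tell you, since the antibody is absent from it.

Prepare five aliquots of one suspension: no blocker, your normal blocker, human IgG, TruStain FcX, and the last two together. In cord blood cultures, that combination clears almost all the false signal and preserves staining on CD123-high cells. Use 2.5 µL of each in a final 50 µL, titrating your IgG stock. After 15 minutes at room temperature, stain without a wash.

Overlay CD303 for each CD123 population. Should intermediate staining remain, try IgG with True-Stain Monocyte Blocker and check CLEC4C mRNA in sorted cells before accepting it. Should it fall while the CD123-high cells stay bright, use the effective block for both patient groups and count the cells that went dim as CD303-negative.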